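Can you tell how much work an enzyme has done from the fuel it uses? Sirt4 strips chemical groups from peptides, supposedly splitting one cofactor molecule each time. But one peptide also provokes splitting while remaining unchanged, so the tally overstates the product. A blank without peptide misses this, since the side reaction disappears too.

The general difficulty is that two processes feed one reading, and the obvious blank cannot separate them.

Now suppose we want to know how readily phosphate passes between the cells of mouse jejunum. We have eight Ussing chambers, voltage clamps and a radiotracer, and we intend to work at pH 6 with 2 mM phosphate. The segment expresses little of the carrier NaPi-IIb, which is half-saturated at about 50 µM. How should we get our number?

Our counter will register phosphate however it crossed, so again we have one reading with two sources. Diffusion between cells is our productive reaction, carriage through cells is our side reaction, and a chamber without tissue tells us nothing about their shares. Assign all absorption to diffusion and the junctions will look leakier than they are.

You may object that the carrier is sparse and long since saturated. But saturated means working flat out, and that can still be much of the flux. As it happens, this tissue moves phosphate about equally both ways at 70 mM, but favours absorption at 2 mM.

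So clamp matched pieces at zero voltage. Put 2 mM phosphate and tracer on the apical side in four chambers and on the basolateral side in four, always facing phosphate-free solution. Diffusion has no preferred direction, so check that the fluxes match before calling them paracellular. If absorption wins, take the difference as active transport, and divide the reverse flux by 2 mM for your permeability estimate.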